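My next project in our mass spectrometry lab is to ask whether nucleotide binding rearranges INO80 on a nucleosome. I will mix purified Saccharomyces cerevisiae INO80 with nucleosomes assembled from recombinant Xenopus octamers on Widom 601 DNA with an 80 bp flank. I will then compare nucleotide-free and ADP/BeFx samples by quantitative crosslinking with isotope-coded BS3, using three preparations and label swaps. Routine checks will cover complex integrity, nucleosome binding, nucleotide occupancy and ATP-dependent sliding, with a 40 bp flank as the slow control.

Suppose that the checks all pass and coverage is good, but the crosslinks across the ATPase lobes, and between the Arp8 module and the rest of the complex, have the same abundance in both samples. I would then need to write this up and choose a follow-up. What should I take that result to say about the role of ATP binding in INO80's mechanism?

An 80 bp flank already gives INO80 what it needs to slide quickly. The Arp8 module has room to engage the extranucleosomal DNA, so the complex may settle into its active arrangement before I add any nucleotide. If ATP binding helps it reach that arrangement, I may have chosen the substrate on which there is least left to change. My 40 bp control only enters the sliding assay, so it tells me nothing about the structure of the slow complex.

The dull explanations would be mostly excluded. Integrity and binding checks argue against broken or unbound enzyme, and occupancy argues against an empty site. What none of these checks tells me is whether a yeast enzyme works as well on Xenopus histones as on its own. Both flank lengths use the same octamer, so a penalty from mismatched histone contacts could slow both and leave their ratio looking normal. I have assumed that my complex is already active, but it could just as well be mostly stuck in a resting state. A small active fraction would account for the sliding while barely moving the crosslink ratios.

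That risk comes before the flank question, because shortening the DNA would only make a possibly poor substrate poorer. I will keep the 80 bp flank, assemble nucleosomes with yeast histones, and repeat the crosslinking with and without ADP/BeFx. Sliding time courses on both octamers, slowed enough to resolve the early rise, will show whether the species matters to activity.

Meanwhile, I would write that I detected no rearrangement on Xenopus nucleosomes. I would draw no general conclusion about ATP binding until I had the result on the matched substrate.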